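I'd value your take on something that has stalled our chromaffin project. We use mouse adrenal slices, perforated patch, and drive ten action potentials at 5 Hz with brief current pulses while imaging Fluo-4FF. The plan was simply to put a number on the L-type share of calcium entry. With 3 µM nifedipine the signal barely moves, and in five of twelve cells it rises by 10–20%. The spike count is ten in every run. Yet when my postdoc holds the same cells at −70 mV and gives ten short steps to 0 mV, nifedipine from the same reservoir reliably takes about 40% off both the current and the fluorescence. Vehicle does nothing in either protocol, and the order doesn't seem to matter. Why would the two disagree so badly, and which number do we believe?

My best bet is that nifedipine broadens your action potentials. In mouse chromaffin cells, L-type channels are closely coupled to the BK channels that repolarize the spike. Block them and each spike lasts longer, admitting extra calcium through the remaining channels. That can cancel or exceed the loss without changing the spike count, whereas voltage clamp prevents it. This effect varies between preparations and isn't always present, so check it in your own cells.

Both numbers can therefore be right. The 40% is the nifedipine-sensitive share during steps to 0 mV, and the current clamp result is the net effect on a cell free to change its waveform. Neither is yet the L-type share during normal spikes.

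I'd do the following, in order:

1. Overlay your existing spikes before and after nifedipine, aligned at their peaks, comparing height, half-width, afterhyperpolarization and interspike voltage. Broadening that is greatest in the five cells whose signal rose would strongly support this explanation.

2. Record each cell's control train and replay it in voltage clamp, from its own resting potential, before and after 3 µM nifedipine. The fractional loss of fluorescence is the number to report. Aim for access below about 15 to 20 MΩ and compensate it, because spikes are easily distorted through a perforated patch. For calcium charge, use separate cells with cesium inside and TTX outside, subtracting the current left in 200 µM cadmium.

3. To confirm the mechanism, replay both the control and broadened trains in nifedipine. The broader one should restore the signal. Alternatively, block BK first with 1 µM paxilline and repeat the current clamp experiment, where nifedipine should now reduce the signal relative to paxilline alone. That reduction describes an already broadened spike, so use it only as a test of the coupling.

If the spikes turn out unchanged, the likelier explanation is that steps recruit a different channel mix from brief spikes. Replay would then show a small L-type share, and I'd believe it.

Dihydropyridine block depends on voltage and can be incomplete for Cav1.3, so report the holding potential and call your result the nifedipine-sensitive fraction. Should replay prove unworkable, give the 40% explicitly as a step measurement.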